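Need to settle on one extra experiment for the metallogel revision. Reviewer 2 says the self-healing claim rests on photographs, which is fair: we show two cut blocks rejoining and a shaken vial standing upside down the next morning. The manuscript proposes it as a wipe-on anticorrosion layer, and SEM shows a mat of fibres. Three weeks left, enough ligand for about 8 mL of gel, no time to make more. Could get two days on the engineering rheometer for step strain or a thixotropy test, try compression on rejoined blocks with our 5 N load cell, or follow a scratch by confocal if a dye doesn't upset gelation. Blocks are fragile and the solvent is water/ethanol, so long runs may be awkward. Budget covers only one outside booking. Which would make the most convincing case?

Book the rheometer for step strain. It gives the numbers the reviewer wants and suits a layer that must flow when wiped and then reset. Fragile blocks would give scattered compression data, and confocal risks your only booking on an untested dye.

Ask for a roughened 20 or 25 mm plate and a solvent trap containing your water/ethanol mixture. At a 0.5 mm gap, allow 0.4 mL per loading, so ten loadings use only half your gel.

- On day one, follow G′ after loading until it levels off, then run frequency and amplitude sweeps to find the linear range and crossover.
- Try a single break and recovery next, since your vial only shows that it resets overnight. Use 100% strain, then about 700% on fresh gel, watching for edge fracture or ejection. Wiping far exceeds 100%, and a fibrous gel that flows and heals there may barely recover from larger strains, probably because fibres break.
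- On day two, run three to five cycles on each of two or three fresh loadings per strain. Start at 1 Hz with 60 seconds of breaking and 10 minutes at 0.1%, keeping timings identical.
- Include an unbroken control of equal duration, because ethanol loss can mimic healing.

If recovery takes hours, seal the rim with light mineral oil and record single recoveries instead. With spare time, mimic wiping with 30 seconds of steady shear at 100 per second and follow the recovery.

Report percentage recovery of the original G′ and its timescale at both strains, describing it as recovery after shear, with the block photographs supporting healing across a cut. Base the wipe-on claim on the severe test, and soften it if that recovery is poor.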